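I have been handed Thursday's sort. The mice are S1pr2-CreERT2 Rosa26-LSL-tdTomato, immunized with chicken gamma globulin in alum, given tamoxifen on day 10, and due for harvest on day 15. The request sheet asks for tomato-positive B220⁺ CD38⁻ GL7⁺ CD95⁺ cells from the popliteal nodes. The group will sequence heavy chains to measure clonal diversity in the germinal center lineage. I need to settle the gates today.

My first question is whether the label has to prove where these cells came from. That would matter in a CD38⁺ GL7⁻ memory sort, because this driver keeps tagging activated cells that turn into memory outside germinal centers. Perhaps half of that gate could have the wrong origin, even after a later pulse. I would then need a division reporter, as a switched-only gate sacrifices true descendants and bait can concentrate the others.

But the sheet says CD38⁻ GL7⁺ CD95⁺. These are current germinal center cells in an established response, identified by their own surface markers. The directly formed memory cells fall outside that gate. I need no extra cross or doxycycline, and tdTomato is fine.

I will gate live singlets, exclude the dump channel, and take the requested population, using a Cre-negative littermate to place the tomato threshold.

Reports on this driver's specificity disagree, so I will look at where the label falls in our mice and rerun a sorted aliquot to check for CD38⁺ carryover. Then the cells can go for sequencing.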